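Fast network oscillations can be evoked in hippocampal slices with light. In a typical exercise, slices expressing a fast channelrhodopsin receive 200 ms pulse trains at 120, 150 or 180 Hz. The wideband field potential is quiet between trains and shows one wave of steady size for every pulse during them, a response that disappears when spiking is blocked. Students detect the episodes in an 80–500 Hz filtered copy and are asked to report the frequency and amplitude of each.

Filtered traces misrepresent frequency when a brief burst centered outside the passband spills enough energy into it to be detected. Spontaneous gamma in patient recordings can be counted as ripples in this way. Here, however, the wideband response follows the light cycle for cycle, at 120 Hz or more, and nothing occurs between trains. The episodes are already known to lie inside the band, and the ordinary analysis is appropriate.

Extract the filtered signal for each train, apply a Hann window and calculate its power spectrum. Read the fundamental peak within 80–500 Hz. A 200 ms segment gives bins 5 Hz apart, which easily separates the three conditions. Peaks at whole multiples of the fundamental reflect the shape of the wave and should not be counted as additional events.

For amplitude, average the Hilbert envelope of the filtered trace over the train. Summarize both measures by slice and pulse rate, and report all the episodes as evoked oscillations in the ripple band.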